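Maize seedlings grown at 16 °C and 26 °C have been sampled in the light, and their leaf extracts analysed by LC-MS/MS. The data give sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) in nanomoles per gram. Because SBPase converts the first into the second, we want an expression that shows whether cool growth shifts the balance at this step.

Dividing the totals could exaggerate restriction severalfold. Maize's SBP signal is T = A + U, where A is cycling SBP and U is inactive SBP or an indistinguishable compound. Standards calibrate only T.

Supply ¹³CO₂ under growth conditions for an hour, confirming that labelling plateaus and S7P labels strongly. Assuming A turns over completely and U never labels, the unlabelled fraction, corrected for natural abundance, is m₀ ≈ U/T. Hence A ≈ T(1 − m₀).

Treat S7P likewise, divide the active amounts, and report both ratios. Measure m₀ at each temperature, because its constancy is untested.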